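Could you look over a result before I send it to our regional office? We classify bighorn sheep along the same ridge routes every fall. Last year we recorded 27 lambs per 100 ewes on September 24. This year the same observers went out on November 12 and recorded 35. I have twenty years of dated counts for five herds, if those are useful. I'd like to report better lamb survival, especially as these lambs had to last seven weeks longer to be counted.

Adjust both counts to one date before claiming improvement. Observed ratios can climb while young are dying, as happens in caribou, possibly because mothers join visible groups late. Your archive can show whether sheep counts behave similarly.

Regress ratio on day of year and year, with random herd intercepts, fitting growth and decline periods separately. Subtract 49 times the daily slope from this year's 35. Repeat with both confidence limits, even for a nonsignificant slope, and include sampling error. If your eight-lamb gain could disappear, report that better survival is not established.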